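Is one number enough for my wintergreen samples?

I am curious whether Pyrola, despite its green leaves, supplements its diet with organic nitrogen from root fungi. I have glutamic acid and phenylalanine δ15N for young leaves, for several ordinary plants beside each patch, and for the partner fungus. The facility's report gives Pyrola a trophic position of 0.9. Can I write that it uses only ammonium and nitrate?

No. That number depends on glutamic acid minus phenylalanine. Fungi raise the first, and plants feeding on them raise the second, perhaps by 10–20‰, leaving an autotroph-like difference.

Take each compound alone and subtract the neighbours' mean from Pyrola, patch by patch. Repeat using the fungus as the baseline. Fungal organic nitrogen is indicated when both compounds lie clearly above the neighbours' spread and phenylalanine shows the greater gain over the fungus. Use in green plants remains preliminary, so verify with tracers, and do not read enrichment as degree of dependence.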